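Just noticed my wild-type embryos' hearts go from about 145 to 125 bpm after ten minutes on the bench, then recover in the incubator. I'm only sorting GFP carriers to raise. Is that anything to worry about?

No, that's normal. Embryonic heart rate follows temperature closely, and a dish taken from a 28.5°C incubator can cool by a couple of degrees in ten minutes, which is enough to explain that drop. Recovery in the incubator is just what you'd expect, and a short spell at room temperature won't harm them or affect how they grow up.

Carry on sorting as you are. If you have a lot to get through, take out one dish at a time and return it when you're done, since hours on the bench will slow development a little. If you use tricaine to keep them still, move the carriers into fresh embryo medium afterwards.

You'd only need to control the temperature more tightly if you were measuring heart rate or staging precisely for an experiment.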